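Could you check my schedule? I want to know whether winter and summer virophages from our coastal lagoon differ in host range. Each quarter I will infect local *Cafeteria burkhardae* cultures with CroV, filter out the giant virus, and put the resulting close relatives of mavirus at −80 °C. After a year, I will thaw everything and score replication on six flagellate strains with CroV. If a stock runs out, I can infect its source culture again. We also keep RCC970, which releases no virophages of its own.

You would score every strain as resistant when the inocula were dead. Freezing and thawing abolishes these virophages' infectivity, presumably by damaging the particles. Reinducing wild cultures gives a different mixture each time.

Each quarter, add fresh, CroV-free filtrate to RCC970 and allow a week for integration. Clone the cells and freeze those positive for virophage by qPCR. Recover with CroV, filter, and expect to amplify once in unmodified RCC970 with CroV. Keep live sources until thawed vials yield infectious virophage. Then run your host panel on freshly recovered stocks from all four seasons.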